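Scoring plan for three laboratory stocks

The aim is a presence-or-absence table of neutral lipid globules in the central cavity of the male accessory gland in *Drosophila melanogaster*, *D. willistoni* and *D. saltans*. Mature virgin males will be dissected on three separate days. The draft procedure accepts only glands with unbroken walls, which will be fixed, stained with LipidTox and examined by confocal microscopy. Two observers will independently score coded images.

The requirement for unbroken walls selects exactly the preparation in which *D. willistoni* globules are hard to detect. They stain with LipidTox once the gland is punctured. Both observers could thus agree, on all three days, on an absence that is false. We cannot assume that *D. saltans* behaves the same way, so its result will rest on its own opened glands.

1. **Add opened specimens.** On each day, puncture a few glands of every species before staining and leave a few intact. *D. melanogaster*, which stains clearly, will be the positive control under both treatments. Every negative from an intact gland is provisionally unknown.
2. **Process them together.** Fix for 20 minutes in 4% paraformaldehyde. Incubate for one hour in LipidTox diluted 1:50 in phosphate-buffered saline (PBS), and image with matched settings.
3. **Verify the contents.** Inspect each gland by bright-field and differential interference contrast microscopy. An opened gland is eligible only if it retains secretion, because a drained cavity is dark regardless of what it once held. These views can reveal unstained spheres but cannot establish that they are lipid.
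4. **Challenge remaining negatives.** Where opened glands stay dark, stain additional opened glands and controls for one hour with LysoTracker Deep Red at 1:100 in PBS. This tests for failure of the first dye and is not itself a specific lipid test.
5. **Assign the scores.** Clear LipidTox staining of cavity globules in either preparation counts as present. Retained, exposed contents that are dark with both dyes, beside a stained control, count as no detectable neutral lipid structures.
6. **Repeat inconclusive runs.** Loss of secretion, a failed control or disagreement between dyes keeps the entry at unknown.

Any species that stains only after puncture will be entered as present, and its glands will be opened in all subsequent work.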